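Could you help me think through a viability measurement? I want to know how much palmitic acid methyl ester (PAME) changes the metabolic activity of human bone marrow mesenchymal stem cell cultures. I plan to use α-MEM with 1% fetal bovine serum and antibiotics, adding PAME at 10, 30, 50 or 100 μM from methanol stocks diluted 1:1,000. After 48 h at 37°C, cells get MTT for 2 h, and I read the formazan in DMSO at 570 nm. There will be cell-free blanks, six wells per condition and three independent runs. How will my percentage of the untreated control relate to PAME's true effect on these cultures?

Let's start with the solvent, since the comparison is with untreated cells. A 1:1,000 dilution gives us 0.1% methanol, about 25 mM. That sounds large beside PAME, but cultured cells generally need something around a percent or more before growth suffers appreciably, and they convert methanol to formaldehyde only slowly. Complete hydrolysis of the PAME would add just 0.1 mM more. We are roughly tenfold below trouble, so methanol is unlikely to create meaningful inhibition. A vehicle group would confirm that cheaply.

Now we can set PAME beside its carrier. With 1% serum we have roughly 4 μM albumin, against 10 to 100 μM of a very poorly soluble ester. At the upper doses, much of it will probably be dispersed or stuck to plastic and cells. That could flatten the dose response, and it means our concentrations are nominal. However, it changes the exposure the cells receive, while MTT still reports their response to that addition.

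Finally, could the readout run out of range? Assuming the usual 0.5 mg/mL MTT in 100 μL, we supply about 120 nmol per well. An ordinary absorbance of around 0.5 represents very roughly 10 nmol of formazan, so substrate remains in large excess over two hours. These cells also grow slowly in 1% serum, making overgrown controls unlikely at normal seeding densities. PAME neither absorbs at 570 nm nor reduces MTT, and the medium is removed before we add DMSO.

So we should expect the blank-corrected percentage to track PAME's true effect on the cultures' metabolic activity, as measured by MTT reduction, without substantial bias. A reading of 70% of control means about 30% less activity per well at that nominal dose, after 48 hours in 1% serum. That total combines cell number and activity per cell, so it should not be restated as 30% cell death.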